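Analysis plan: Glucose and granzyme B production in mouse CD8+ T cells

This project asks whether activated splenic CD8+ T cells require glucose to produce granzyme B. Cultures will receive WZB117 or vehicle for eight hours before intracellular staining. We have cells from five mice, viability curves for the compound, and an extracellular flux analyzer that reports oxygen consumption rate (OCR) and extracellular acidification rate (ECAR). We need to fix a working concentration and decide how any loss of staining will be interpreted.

We will first titrate the drug against respiration and glycolysis together, allowing that no concentration may prove selective. Choosing a low dose that cells survive is insufficient. In activated human CD4+ T cells, WZB117 can reduce OCR from 1 µM, whereas complete glycolytic blockade takes about 100 µM. Lost granzyme B could therefore be wrongly attributed to glucose. The evidence is limited and varies between laboratories, so we will establish our own thresholds in mouse cells.

1. We will record baseline OCR and ECAR in glucose-free medium containing glutamine.
2. Separate wells will receive vehicle or 1, 5, 12.5, 25, 50 or 100 µM drug and be followed for about 25 minutes. With no glucose present, falling OCR cannot result from blocked import.
3. We will inject glucose to 1 g/L, followed by 2-deoxyglucose to 4.5 g/L to confirm that acidification is glycolytic. Comparisons will be time-matched because glucose itself lowers OCR.
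4. Glycolytic inhibition will be 1 − ΔECAR(drug)/ΔECAR(vehicle), where ΔECAR is the rise after glucose. Retained respiration will be OCR just before glucose over baseline OCR, divided by the corresponding vehicle ratio.
5. A dose will pass only if glycolysis is strongly inhibited while respiration and viability remain within vehicle variation across mice. It must pass again after eight hours in culture medium, since glucose and serum may shift potency and longer exposure may be toxic.
6. If none passes, we will describe WZB117 as inhibiting both pathways and test glucose dependence by withdrawal and add-back or galactose substitution. Any replacement compound will undergo the same screen.

Finally, we will dose a respiratory inhibitor to match any OCR decrease and stain for granzyme B. A similar loss would mean that reduced respiration could explain the drug's effect, although it would not prove that WZB117 acts directly on mitochondria.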